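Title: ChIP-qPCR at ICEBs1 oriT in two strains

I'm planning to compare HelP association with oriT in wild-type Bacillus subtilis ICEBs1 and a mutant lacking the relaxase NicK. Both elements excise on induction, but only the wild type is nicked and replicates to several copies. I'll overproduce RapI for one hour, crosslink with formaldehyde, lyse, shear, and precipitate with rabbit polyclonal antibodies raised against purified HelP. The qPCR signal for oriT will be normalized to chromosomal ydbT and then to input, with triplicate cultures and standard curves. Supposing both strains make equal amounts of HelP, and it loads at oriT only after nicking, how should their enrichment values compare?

Starting in the cell, your wild type has several oriT copies for each one in the mutant. Those extra copies enter both the precipitate and the input, so dividing the precipitate's oriT/ydbT ratio by the input's cancels them and leaves association per copy.

After crosslinking and shearing, the antibodies could collect DNA directly or through another protein. General stickiness would recover ydbT too and cancel. To mislead you, a cross-reacting protein would have to favour oriT and be recovered about as well as HelP, which is unlikely with antibodies raised against purified protein.

At the qPCR step, a nicked strand cannot serve as template for an amplicon spanning the nick. If precipitated molecules are preferentially nicked, that could reduce wild-type enrichment by up to roughly twofold, too little to hide strong binding. Primers just beside the nick avoid this. Because oriT lies within nicK, choose a sequence that the mutant retains.

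You should see clear enrichment in the wild type and a value near one, or slight background above it, in the mutant. That difference would reflect nicking-dependent HelP association, with no further copy-number correction needed. Its size will depend on occupancy and crosslinking efficiency.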